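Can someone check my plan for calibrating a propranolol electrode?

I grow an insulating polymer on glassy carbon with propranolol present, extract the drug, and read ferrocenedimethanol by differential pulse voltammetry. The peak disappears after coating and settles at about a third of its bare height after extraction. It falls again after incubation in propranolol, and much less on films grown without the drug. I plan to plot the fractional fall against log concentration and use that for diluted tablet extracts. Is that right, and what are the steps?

Best answer: Yes, go ahead with ferrocenedimethanol. It causes trouble when extraction leaves a film so thin or porous that the peak returns almost to the bare value. The film then no longer limits the reaction, rebinding goes largely unseen, and ferricyanide is the first alternative for an anionic coating. Your extracted film passes only a third of the bare current, so it clearly still hinders the probe, and the peak responds to rebinding. You have no reason to switch.

1. Prepare imprinted and non-imprinted electrodes identically, keeping your present extraction conditions.
2. Record the bare, coated and extracted peaks for each electrode with the same probe solution and pulse settings. Call the extracted peak I₀, and check that it stays near its usual fraction of bare.
3. Find the incubation time at which the response reaches a plateau. About 30 minutes is a reasonable first try.
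4. Rinse with a fixed volume of water, incubate for that time in stirred standard containing no probe, rinse identically, and read I in the probe solution.
5. Calculate S = (I₀ − I)/I₀ from each electrode's own readings. Use a fresh film for every measurement unless you have validated reuse, because a second extraction can make the response erratic.
6. Plot S against log concentration, initially over 10–1000 nM, with replicates. Fit S = a + m log₁₀ c over the linear region.
7. Calibrate the non-imprinted films too. A difference at one concentration can coexist with nearly equal slopes, which would suggest a large nonspecific contribution.
8. Run blank incubations, spiked tablet extracts and related beta blockers to check drift, recovery and cross-reactivity.

Dilute each unknown into the fitted range, calculate c = 10^((S − a)/m), and multiply by the dilution factor.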